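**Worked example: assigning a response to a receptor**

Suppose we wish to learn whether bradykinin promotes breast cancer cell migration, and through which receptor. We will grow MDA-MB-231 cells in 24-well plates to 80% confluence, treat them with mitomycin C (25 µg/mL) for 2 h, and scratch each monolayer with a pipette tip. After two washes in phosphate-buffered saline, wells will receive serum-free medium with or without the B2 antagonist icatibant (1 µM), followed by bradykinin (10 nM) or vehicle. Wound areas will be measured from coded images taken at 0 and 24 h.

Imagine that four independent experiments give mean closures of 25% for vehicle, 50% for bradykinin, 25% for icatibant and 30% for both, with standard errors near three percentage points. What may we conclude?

Your final number is lost bare area, so consider how cells could come to cover it. They can crawl in, divide, or resettle after being scraped off. Mitomycin and serum-free medium leave little division, far too little to plausibly double closure, and the washes remove most loose cells. Cells can also leave the count by dying or detaching, but every well gets the same mitomycin, and icatibant alone matches vehicle, which argues against inhibition through toxicity.

Now follow the bradykinin. Some binds B2, some is cut into inactive fragments, and some may lose its terminal arginine to become des-Arg9-bradykinin, a B1 agonist. Inactivation would only shrink the response. Conversion would mislead you if the product drove migration and icatibant also blocked it. However, the washes remove most serum carboxypeptidase, and even complete conversion by cell-surface enzymes would give just 10 nM of a peptide that is weak at human B1 receptors. Icatibant also strongly prefers B2, so that route is unlikely.

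At the imaging step, bradykinin adds 25 percentage points without icatibant and 5 with it. Each difference has a standard error of roughly 4 points, so the stimulation is clear, while the remainder is indistinguishable from zero.

You may conclude that bradykinin promotes MDA-MB-231 migration under these conditions, mainly through B2 receptors. Icatibant removes roughly 80% of the response without detectably changing basal movement. The remaining 5 points are compatible with complete blockade and do not require a second receptor.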